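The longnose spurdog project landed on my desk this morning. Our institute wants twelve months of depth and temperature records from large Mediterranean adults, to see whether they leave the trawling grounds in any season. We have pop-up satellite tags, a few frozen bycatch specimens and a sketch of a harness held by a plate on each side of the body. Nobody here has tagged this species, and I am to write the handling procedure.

My main decision is which tissue carries the load. The muscle near the rear of the first dorsal fin is tempting because it is well away from the spine. In common spurdog, however, wires can slowly cut through that thin layer and release the harness at roughly six to seven months. For a year, I want the front wire in cartilage.

1. I will thaw and dissect a specimen close to our target size, locating the cartilage at the base of the first dorsal spine and its clearance from the vertebral column. There is no established depth to copy.
2. I will prepare plastic plates of about 45 × 10 × 2 mm, 3 mm silicone pads, 0.8 mm stainless steel wire and a harness of 1 mm braided nylon.
3. I will hold a padded plate on each flank below the fin, far enough forward that the front holes cover the spine's base.
4. I will drive the front hollow needle across through the cartilage just where the spine starts, missing the hard spine and the vertebrae. It should resist more than muscle does. If it slides through easily, I will recheck my position.
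5. I will pass the rear needle parallel, one hole spacing behind, through the muscle under the fin, then pull the wires through and secure the plates.
6. I will size the loop so that the tag trails clear of the fin with little slack to tangle.

This approach rests on limited experience with large pregnant common spurdog. It is untested in our species, in smaller fish and beyond a year. Our adults are smaller, so I must first establish that they can carry the equipment at all. Afterwards, I will sort early endings by cause, retrieve whatever tags I can and examine recaptures for wire migration. An early tag still bearing its plates and harness would point to tissue pull-through.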